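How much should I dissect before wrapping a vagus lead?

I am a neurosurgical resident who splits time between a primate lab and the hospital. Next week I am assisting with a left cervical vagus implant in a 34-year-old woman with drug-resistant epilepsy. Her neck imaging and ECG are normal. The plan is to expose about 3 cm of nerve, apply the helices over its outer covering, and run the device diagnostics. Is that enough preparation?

Preserve the epineurium and place the lead as planned, since that protects the fascicles and their blood supply.

Opening that layer is justified in rhesus macaques when the sympathetic trunk has merged with the vagus and would otherwise share the cuff. Your patient is human. Her trunk is expected behind the carotid sheath, away from the nerve you are wrapping, so the macaque maneuver would only add a risk of injury, including vocal cord weakness.

With your attending, identify the vagus between the carotid artery and jugular vein and gently mobilize the planned length. Apply both electrode coils and the anchor in the manufacturer's orientation, form the strain relief, and secure the tie-downs. Connect the generator and warn the anesthetist before running diagnostics, because marked bradycardia occasionally occurs. Judge impedance by the device's own limits, and close when the checks are satisfactory. There is no need to import a respiratory threshold test from monkey surgery.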